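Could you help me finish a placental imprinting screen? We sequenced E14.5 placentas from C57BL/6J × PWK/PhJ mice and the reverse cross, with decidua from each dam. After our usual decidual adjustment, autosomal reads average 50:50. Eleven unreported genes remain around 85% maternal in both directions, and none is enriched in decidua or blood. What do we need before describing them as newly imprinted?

You need allele counts from unmistakably fetal cells. The maternal cells that stay attached during dissection are those beside invading trophoblast, and they make up little of your decidual reference. Their characteristic genes can pass both enrichment filters and read strongly maternal in both crosses while the genome average looks perfect. I would proceed in this order.

First, rescore the eleven using your highest contamination estimate, requiring a corrected difference of 0.7 in PWK allele share between crosses. Check for nearby parent-specific methylation, whose scarcity in an entirely maternal list adds suspicion without disproving imprinting.

Second, run RNA in situ hybridization on sections with the decidua attached. If maternal cells along the boundary stain, the bulk ratio cannot answer your question, however well trophoblast stains too.

Third, and decisively, measure alleles in cultured hybrid trophoblast, or transfer embryos into dams whose transcripts you can distinguish genetically. Real imprinting follows the egg donor, whereas contamination follows the recipient.

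Meanwhile, keep all eleven off your imprinted list and describe them as maternally biased in tissue, with trophoblast allele usage undetermined.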